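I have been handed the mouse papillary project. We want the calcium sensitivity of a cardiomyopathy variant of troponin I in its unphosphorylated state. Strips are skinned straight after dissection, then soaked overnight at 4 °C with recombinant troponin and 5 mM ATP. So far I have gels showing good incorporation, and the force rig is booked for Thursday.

Fresh tissue sits with ATP all night, so retained kinases could phosphorylate our variant despite the cold. That is inferred from rat muscle, so I will check ours on Phos-tag blots, aiming below 0.1 mol Pi/mol.

Phosphate removed beforehand could return, so I will remove it after exchange. I will wash out ATP with rigor buffer, switch to EGTA-free buffer containing 1 mM MnCl₂, and apply 3,000 units/mL lambda phosphatase for an hour at room temperature. After three ten-minute washes in relaxing solution, I will measure immediately.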